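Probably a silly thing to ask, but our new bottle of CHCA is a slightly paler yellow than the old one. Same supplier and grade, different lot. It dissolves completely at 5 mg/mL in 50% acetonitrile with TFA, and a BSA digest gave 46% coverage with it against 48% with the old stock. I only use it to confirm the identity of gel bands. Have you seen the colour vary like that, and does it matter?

Yes, CHCA normally varies in shade between lots, and yours is fine to use. It ranges from pale to fairly bright yellow, depending on crystal size and trace impurities. Finer powder looks lighter, and recrystallised material is often paler too, so a paler bottle is no reason to suspect a problem.

You've also already done the test that matters. It dissolves completely, and 46% against 48% coverage is within the variation you'd expect from spotting the same digest twice. On BSA, that difference is about a dozen residues, or roughly one tryptic peptide. For confirming gel bands, the two lots are equivalent, so keep the same recipe and settings. There's no need to recrystallise it or run more comparisons.

Write the opening date on the bottle and store it tightly closed, away from light, at the temperature on the label. If you keep it cold, let it reach room temperature before opening so that it doesn't collect moisture. It's also worth saving that BSA spectrum with the lot number and laser setting. If a band ever fails to identify, one fresh BSA spot compared against it will tell you whether to look at the sample or at the matrix and instrument.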